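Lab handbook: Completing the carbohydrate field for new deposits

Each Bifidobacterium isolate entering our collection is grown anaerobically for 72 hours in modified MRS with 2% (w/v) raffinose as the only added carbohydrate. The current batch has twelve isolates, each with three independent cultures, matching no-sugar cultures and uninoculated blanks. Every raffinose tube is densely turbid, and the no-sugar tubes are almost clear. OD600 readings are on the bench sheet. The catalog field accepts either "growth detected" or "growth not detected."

1. Check what the entry will claim, because this decides how much work is needed. When isolates are graded by yield, 2% alone can mislead. Final biomass can fall as oligosaccharide concentration rises, so grading calls for a series reaching down to about 0.2%. This field records only whether growth occurred. A higher yield at another concentration could not overturn a clear positive, so use the existing readings.

2. Subtract the matching uninoculated blank from each reading, since the medium itself absorbs light.

3. Compare each isolate's raffinose cultures with its own no-sugar cultures. This accounts for growth on the basal medium and on sugar carried over with the inoculum.

4. Enter "growth detected" when all three cultures clearly exceed their controls. Repeat any isolate whose replicates disagree, since one turbid tube could reflect contamination.

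5. File the medium, incubation time and raffinose concentration with the readings, so that later users know what was tested. The batch can then be deposited without further cultures.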